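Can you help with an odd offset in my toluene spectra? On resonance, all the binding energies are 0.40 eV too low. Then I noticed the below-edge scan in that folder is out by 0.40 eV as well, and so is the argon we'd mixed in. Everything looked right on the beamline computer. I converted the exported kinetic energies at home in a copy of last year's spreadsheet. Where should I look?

Look for a leftover calibration constant in last year's spreadsheet. The same shift in argon and below the edge rules out a resonance effect, and the correct beamline display points to the conversion.

Take one argon peak and calculate photon energy minus exported kinetic energy by hand. The 3p3/2 line should be at 15.76 eV, or about 15.82 eV for the centroid of an unresolved doublet. Then check these in order:

1. If your hand value is right, inspect the formula for an old offset or work function term subtracting 0.40 eV. Include hidden columns, named cells and links to the original workbook.

2. If there is no such term, check the photon energies the sheet actually uses. An old monochromator correction could be making them all 0.40 eV too low.

3. If your hand value is also low, the beamline display probably applied a correction that the export omits. Compare the file header with your logbook, and ask the beamline scientist which calibration was active.

Even if you can't trace it, the argon lets you recover the binding energies. Shift each scan to its argon line, then confirm that toluene's first band origin lands near 8.83 eV. Use the below-edge scan for that check, since vibrational intensities change on resonance and can hide the origin. Recheck anything else converted with this copy, and keep future corrections in one labelled, dated cell.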